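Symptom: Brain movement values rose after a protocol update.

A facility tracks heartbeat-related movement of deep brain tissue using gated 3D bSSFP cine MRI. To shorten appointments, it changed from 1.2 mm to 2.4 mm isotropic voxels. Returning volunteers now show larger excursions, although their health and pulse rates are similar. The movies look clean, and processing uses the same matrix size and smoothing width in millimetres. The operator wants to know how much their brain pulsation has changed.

Suspect the voxel size first. With phase-based optical flow, acquisitions coarser than roughly 1.8 mm can yield inflated displacement despite matched processing. Averaging over a bigger voxel sounds as though it should weaken motion, but the calculation is essentially a ratio of temporal to spatial phase change, which blurring need not lower. Intensity swings in voxels straddling brain and cerebrospinal fluid may be counted as motion. Any fixed error in voxels also doubles in millimetres at 2.4 mm. Neither explanation has been confirmed, and there is no established factor to divide out.

To obtain a comparable measurement, do the following.

1. Reacquire at the original 1.2 mm. This matters most, and upsampling is no substitute.
2. Bring all volumes to a shared matrix so that the filters agree. Padding images leaves spacing unchanged, whereas padding k-space alters it.
3. Apply a six-orientation complex steerable pyramid, obtaining responses R, amplitudes A and phases φ.
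4. Tile the cycle five times and keep heart rate harmonics one through four of the phase changes Δφ.
5. Calculate ∇φ = Im(conj(R)∇R)/A², taking numerical derivatives on demodulated responses and reinstating the carrier analytically.
6. Minimize Σ W·A²(∇φ·u − Δφ)² over the orientations, the finest two levels and a Gaussian window W, initially with σ = 6 mm. Express the displacement u in millimetres.
7. Retain the levels and bands that move coherently when amplified separately. Raise σ until the field is stable, then lock the settings.
8. Mask motion exceeding 1.5 voxels, log heart rate and check the raw frames for global flicker.

Before using any 2.4 mm results, image one volunteer repeatedly at both sizes and see whether the discrepancy exceeds ordinary rescan scatter. The values are apparent displacements, so check their scale with DENSE or time-integrated phase-contrast velocities. Until then, do not report the rise as physiological.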